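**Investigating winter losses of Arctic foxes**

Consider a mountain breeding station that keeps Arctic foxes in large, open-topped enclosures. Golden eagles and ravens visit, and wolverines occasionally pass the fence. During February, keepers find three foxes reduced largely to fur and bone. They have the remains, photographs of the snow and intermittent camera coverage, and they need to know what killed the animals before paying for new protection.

Birds can strip a fox within hours, so counting only wounds that bled tends to miss eagle kills. The best surviving evidence may be feathers that the fox bit from its attacker.

The examination therefore begins at the mouth, before the head is moved. Record whether the jaws are closed, since material behind closed jaws is less likely to have entered after death. Search from the teeth to the throat, photograph feathers where they lie, and store them dry and separately for identification.

After sampling wound margins for DNA, skin the head and forequarters. Concentrate on the upper neck and shoulders, where talons may have penetrated without harming the skull. Inspect severed ribs for tooth marks, because feeding eagles also cut them.

Hemorrhage around talon wounds supports a diagnosis of eagle predation. Eagle feathers in the mouth, without evidence of another killer, make a probable case. Feeding signs alone leave the cause undetermined. The error rates of these criteria are unknown, so consult the tracks and footage, and give totals with and without probable cases.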